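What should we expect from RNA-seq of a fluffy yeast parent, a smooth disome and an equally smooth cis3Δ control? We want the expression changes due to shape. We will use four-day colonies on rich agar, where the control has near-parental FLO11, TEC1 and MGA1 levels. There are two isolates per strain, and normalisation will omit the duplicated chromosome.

Best answer: Most people would worry about the extra chromosome skewing normalisation, but you have excluded it.

The subtler issue is using a mutation to remove one property, since a second loss can inflate the first one's importance. A mutation that stops the RNA export protein Rev from self-associating, for example, also disrupts its nuclear location. With colonies, the trouble comes from losing Flo11, which shifts many genes, probably through feedback on TEC1 and MGA1, and makes flo11Δ exaggerate the effect of shape. Your control keeps all three genes expressed, so that route is closed.

Run it as planned. Expect probably only a handful of strong changes in cis3Δ, and treat those of similar size in the disome as candidate effects of smoothness.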